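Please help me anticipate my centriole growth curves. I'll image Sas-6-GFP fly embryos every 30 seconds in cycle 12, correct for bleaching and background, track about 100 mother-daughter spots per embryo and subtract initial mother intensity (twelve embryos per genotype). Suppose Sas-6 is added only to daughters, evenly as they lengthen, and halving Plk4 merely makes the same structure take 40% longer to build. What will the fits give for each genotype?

Using brightness as a ruler relies on a fixed amount of fluorescent protein per unit length. That could fail if Sas-6 accumulated without elongation, or if halving Plk4 changed its packing. Under your assumptions, however, it is added evenly and both genotypes build the same structure. The spot being unresolved does no harm, because integrated intensity still counts molecules, and the mother contributes a constant that you subtract.

The method also needs GFP to be fluorescent when it arrives. Maturation would distort a minutes-long curve if each daughter used freshly made protein, but early embryos draw on a large maternal pool. Any dark fraction should be nearly constant over one cycle and similar between genotypes, so it mostly scales the signal.

Finally, the fit needs to see growth finish. Cycle 12 lasts roughly 12 to 15 minutes, depending on temperature, and growth normally occupies only part of it. A 40% extension will shorten the visible plateau, but since your slower daughters complete the same structure, following them into mitosis should capture the endpoint. Sampling every 30 seconds is ample.

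You should get curves that start near zero, rise approximately linearly if elongation is steady, and level off at the same intensity in both genotypes. With half the Plk4, the fitted growth period will be about 1.4 times the control value and the slope about 0.71 times, or 29% lower. For illustration, a six-minute rise would become 8.4 minutes, with the same total Sas-6 added.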